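A flat sensor trace seems to say that its DNA probe has failed to bind the target. Yet such probes can go on binding while their signal disappears at certain temperatures, probably because they no longer change shape much. Judge diverse candidates at one setting, and you may reject those that merely need another.

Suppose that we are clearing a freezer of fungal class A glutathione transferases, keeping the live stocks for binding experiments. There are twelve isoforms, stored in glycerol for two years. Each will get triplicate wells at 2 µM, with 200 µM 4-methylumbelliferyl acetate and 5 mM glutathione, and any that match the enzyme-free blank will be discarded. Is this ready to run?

Read isoforms for probes, and glutathione for temperature. A healthy stock that is ill served by our mixture would look dead and go in the bin.

The plan needs a second set of wells. These enzymes can split the ester slowly with no glutathione present. Supplying it stimulates certain isoforms, but takes others below detection, probably because ester and glutathione need overlapping space. Test every stock both ways for an hour, with an enzyme-free blank for each, and keep it if either slope clearly exceeds its blank. When the binding experiments begin, leave glutathione out and measure how ligands inhibit that slow cleavage.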